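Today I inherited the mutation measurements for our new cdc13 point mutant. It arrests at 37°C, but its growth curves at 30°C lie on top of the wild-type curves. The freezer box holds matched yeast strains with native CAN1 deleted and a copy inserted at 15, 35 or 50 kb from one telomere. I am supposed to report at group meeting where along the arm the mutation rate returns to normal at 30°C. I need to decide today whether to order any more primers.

My first instinct is that 50 kb is plenty for such a healthy strain. But growth curves report the majority, while mutations can come mostly from a few cells with long, hypermutable single-stranded tracts. Those can pass 70 kb, so all three sites may be affected. I should expect about fourfold at 50 kb, twofold around 70 kb and baseline around 90 kb.

So I need primers for roughly 70, 95 and 120 kb. The expected reach rests on a single allele and arm, and the innermost site gives me room if ours goes farther.

I will check Ddc1 foci, maintain strains at 23°C, grow cultures at 30°C and select at 23°C. Twelve cultures per strain is my minimum, with more at 70 kb and inward, where differences should be small. I will solve μ = f/ln(Nμ) using mutant frequency f and final cell number N, then compare median rates with 95% confidence intervals. Reporters beyond the last essential gene need linked ADE2 so I can exclude red arm-loss colonies. Deleting REV3 should erase the excess.

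I will present the boundary as the reach in survivors, since it cannot tell me typical tract length.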